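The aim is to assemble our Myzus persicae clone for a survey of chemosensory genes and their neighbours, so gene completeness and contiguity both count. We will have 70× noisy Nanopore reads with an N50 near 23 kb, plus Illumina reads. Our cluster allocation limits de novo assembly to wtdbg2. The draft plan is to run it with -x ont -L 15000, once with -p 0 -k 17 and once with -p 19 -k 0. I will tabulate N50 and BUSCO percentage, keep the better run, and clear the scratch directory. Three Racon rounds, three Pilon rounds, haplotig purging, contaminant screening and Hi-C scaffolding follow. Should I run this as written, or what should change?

The length cutoff is the first place you could lose sequence, but with a read N50 of 23 kb, keeping reads above 15 kb should leave roughly 45 to 55×. That is adequate for wtdbg2. Both seeding settings are reasonable for noisy reads, and because they find different overlaps, they may break or collapse different regions.

The table is further from your goal than it looks. N50 describes long contigs, including any misjoins, and says little about whether a particular receptor array is intact. Buchnera is too small to shift it much, so contaminant screening can stay where it is. BUSCO on raw wtdbg2 consensus, however, combines genes that are absent with genes obscured by frameshifting errors. Polishing repairs many of the latter, so the ranking could change afterwards.

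Even a polished percentage hides which genes are present. Two assemblies can each score 95% while missing different loci, and conserved single-copy genes are weak proxies for tandem odorant and gustatory receptors. The overall loser could hold the only intact version of a cluster and its neighbours. Racon and Pilon will not rebuild a substantial missing region, and Hi-C only arranges existing contigs. Clearing scratch therefore risks discarding the sequence you want, whereas keeping another compressed assembly costs little more than 100 MB.

Run both settings, but save and polish both assemblies before choosing. Compare them locus by locus for BUSCO identities, chemosensory genes and flanks, then take the better as your backbone and recover read-supported missing regions from the other before purging and scaffolding. I cannot tell whether they will differ at your loci, but I am confident that the two summary numbers would not settle it.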